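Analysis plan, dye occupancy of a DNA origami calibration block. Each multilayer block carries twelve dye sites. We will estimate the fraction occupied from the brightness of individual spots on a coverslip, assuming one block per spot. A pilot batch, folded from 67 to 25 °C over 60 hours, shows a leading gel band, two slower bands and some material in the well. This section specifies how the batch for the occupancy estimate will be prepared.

Anneal only within the measured folding window, then cool quickly. Folding can finish within hours, and further warmth appears mainly to add multimers, whose bright spots would inflate occupancy. Using unlabeled folding mixture, we will denature at 67 °C and record 350 nm light scattering while cooling 1 °C every 30 minutes. Production will comprise 15 minutes at 67 °C, each sharply rising step held until its plateau, and rapid cooling to 4 °C. Because the supporting evidence is qualitative, we will confirm monomers by gel and imaging before measuring brightness.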